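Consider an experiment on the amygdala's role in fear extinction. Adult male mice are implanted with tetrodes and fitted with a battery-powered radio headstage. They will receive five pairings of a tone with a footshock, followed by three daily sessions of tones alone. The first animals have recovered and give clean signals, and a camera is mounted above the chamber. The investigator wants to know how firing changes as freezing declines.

Most people would threshold video motion and validate it by hand scoring. However, even adult males may prop a headstage on the floor or wall, making rest indistinguishable from freezing for observers too. This could conceal extinction. Evidence is only qualitative, with no established safe weight, so pilot first. Film habituated, unconditioned mice from the side for a full session, with and without the device. If it causes propping or raises immobility beyond daily variation, lighten or support it and repeat. If ambiguity stays common, measure freezing in a separate, unequipped cohort.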